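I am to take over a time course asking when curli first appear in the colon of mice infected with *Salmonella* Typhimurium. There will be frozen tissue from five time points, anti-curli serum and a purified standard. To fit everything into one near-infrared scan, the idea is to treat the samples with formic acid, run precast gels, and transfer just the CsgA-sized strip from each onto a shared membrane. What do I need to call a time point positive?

The scanner will see a band only where CsgA has come free of its fiber and run into my strip. Boiling in SDS won't free it. One acid treatment gives bands from purified curli, but with infected mouse colon it leaves signal up in the well, probably because the fibers are only partly dismantled. I could get a bright standard beside a blank strip from tissue that contains curli.

So the strips have to go. I need whole gels transferred, wells and stacker included, with uncolonized colon processed alongside to reveal nonspecific staining.

For each mouse, I'll boil 50 mg of frozen powder in 500 µL of SDS sample buffer for 10 minutes, pellet it, and wash twice with water. Then come three rounds of 500 µL of 90% formic acid in the hood, an hour at −80°C and 24 hours in an acid-compatible lyophilizer. I'll resuspend in 50 µL of sample buffer, spin, and load 20 µL unboiled.

Early blanks still won't prove absence, so I'll mark them "CsgA not detected" and call my endpoint the time of first detection.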